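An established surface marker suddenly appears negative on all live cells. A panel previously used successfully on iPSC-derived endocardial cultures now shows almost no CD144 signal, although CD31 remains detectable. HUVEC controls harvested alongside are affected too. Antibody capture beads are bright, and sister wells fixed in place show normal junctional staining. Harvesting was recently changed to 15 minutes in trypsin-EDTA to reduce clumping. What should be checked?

Check the harvest first, because trypsin has very probably removed the CD144 epitope. VE-cadherin depends on calcium for its structure and becomes readily cleaved when EDTA is present, whereas CD31 is more tolerant. The affected HUVECs and normal junctional staining both fit. Bright beads show that the fluorophore and detector work, although they do not test antigen binding.

Split HUVECs between the current 15 minute treatment, the previous method and enzyme-free dissociation buffer, then stain with the same antibody mix. Signal returning with gentler harvesting confirms the cause. If all three stay negative, try another antibody lot or clone and check for changes in staining buffer or fixation.

For the endocardial cultures, return to the previous method or try Accutase or TrypLE for about 3 to 5 minutes at 37°C, diluting and washing promptly. Either can reduce the signal with longer exposure, so run a short time course. Collagenase is a useful alternative for matrix-rich cultures.

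Treat the clumping separately with DNase I at about 50 to 100 µg/mL in EDTA-free buffer containing calcium and magnesium, then use a 40 µm strainer. Live cells already trypsinised can be replated and should regain surface CD144 within a day or so. Recheck the other panel markers too, since partial losses are easier to miss.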